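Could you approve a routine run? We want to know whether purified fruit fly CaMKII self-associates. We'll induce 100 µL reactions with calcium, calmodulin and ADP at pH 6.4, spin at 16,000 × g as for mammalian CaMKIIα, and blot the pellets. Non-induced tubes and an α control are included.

Not quite yet. A setting borrowed from one target will deliver your verdict on another, and anything responding below a test's threshold looks inert. Weakened bacterial CRISPR defences can likewise fail against phage yet still reject plasmids, probably because repeated infection swamps them.

Your threshold is the spin. I suspect it could leave fly clusters suspended while α pellets reassuringly, though only a harder spin will tell.

Induced mammalian CaMKIIβ clusters largely escape 16,000 × g, probably being smaller or less dense, but are detectable at 100,000 × g. So pre-clear your stock at 100,000 × g for 45 minutes, then spin induced and non-induced reactions at both forces for 30 minutes, all at 4 °C. Slowly sedimenting clusters should raise the pelleted fraction above its control only at the higher force.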